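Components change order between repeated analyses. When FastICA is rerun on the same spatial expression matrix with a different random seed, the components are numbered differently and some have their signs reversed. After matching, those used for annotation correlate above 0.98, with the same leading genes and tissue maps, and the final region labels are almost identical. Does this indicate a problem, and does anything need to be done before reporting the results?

No, this is normal behavior. ICA does not determine the order or sign of its components, so both can change with the starting point. Matched correlations above 0.98, with the same leading genes, maps and region labels, show that the components you rely on are stable.

Choose one run as the reference and save its loadings, scores and labels, along with the seed, preprocessing settings and software version. Saving the output matters because the same seed may not give identical results on another installation. Orient each component consistently, for example by making its largest absolute gene loading positive, and flip its scores at the same time. Give components biological names in the figures, and check that no script selects them by a number carried over from another run.

In the methods, state how many components and seeds you used, that components were matched by absolute correlation, and that those used for annotation correlated above 0.98. If you want a number for the agreement between region labels, the adjusted Rand index is convenient because it ignores cluster numbering. The results are then ready to report.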